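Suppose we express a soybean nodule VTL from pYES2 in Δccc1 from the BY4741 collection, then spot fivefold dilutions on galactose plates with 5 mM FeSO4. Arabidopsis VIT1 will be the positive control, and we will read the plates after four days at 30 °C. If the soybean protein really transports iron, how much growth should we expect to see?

Your prediction has to pass through an intermediate, from what the protein does to how well one particular strain grows. The link between the two depends on the strain's physiology. Where an introduced gene repairs a defect only partly, differences elsewhere in the genome can decide whether the repair is seen at all.

In your experiment, a real transporter might give some extra growth, or might look exactly like empty vector. Legume VTLs capable of partial rescue in DY150, a W303 derivative, can show none in BY4741. I cannot give you odds, since there is little evidence, the cause is unknown, and BY4741 need not fail for every protein. Healthy VIT1 spots would make a negative look convincing, although they do not show that weaker activity is detectable. You could then wrongly decide that your protein does not move iron.

For a more informative plate, obtain DY150 Δccc1 and its parent and do the assay there first. Put all controls in that background, add a VTL known to complement if you can, and confirm that everything grows without added iron. Look for growth at greater dilutions than the empty-vector mutant, without demanding wild-type vigour. Should you go ahead in BY4741 and see nothing, record it as “did not complement in BY4741, inconclusive”, and repeat it in DY150 before changing anything else.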